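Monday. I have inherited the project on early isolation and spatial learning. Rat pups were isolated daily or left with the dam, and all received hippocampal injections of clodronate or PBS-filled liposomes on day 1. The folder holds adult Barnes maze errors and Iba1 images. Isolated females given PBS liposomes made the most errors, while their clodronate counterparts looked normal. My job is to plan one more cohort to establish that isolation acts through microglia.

Above all, I need to add saline and uninjected animals, both isolated and normally reared. Every impaired rat so far had liposomes put into its newborn brain, where microglia eat them and may change in response. If isolation needs that extra push, or the push of surgery, clodronate would still appear to rescue learning. Repeating the same four groups would only repeat the ambiguity.

With eight groups, I can take isolated minus normally reared errors for each treatment and sex, and put confidence intervals on the contrasts between those gaps. I am hoping for matching gaps in the three controls and a smaller one after clodronate. If only PBS liposomes yield a gap, I will suspect the vehicle. If saline yields one too but uninjected rats do not, I will suspect the procedure.

Evidence that the vehicle disturbs microglia is slim, so I will look myself, about 24 hours after saline or PBS liposomes. I will score the percentage of unbranched cells, since average branching can hide a shift, and either direction counts. I also need to check how long depletion lasts and whether it impairs unstressed rats.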